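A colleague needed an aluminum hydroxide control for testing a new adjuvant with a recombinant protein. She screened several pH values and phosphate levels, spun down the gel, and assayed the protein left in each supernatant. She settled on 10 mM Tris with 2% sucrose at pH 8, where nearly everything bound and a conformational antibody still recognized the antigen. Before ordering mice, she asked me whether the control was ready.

Her screen was careful, but it left out ionic strength. That buffer supplies only about 5 mM, since sucrose is uncharged. With so little salt, alum can bind almost all the antigen and still immunize poorly, making any competitor look better than it is.

I recommended 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, with all concentrations reckoned after the gel is added. She should repeat the binding and epitope checks in that mixture and fix her mixing and holding times. Adsorption of 70–80% would be no reason to discard it, whereas binding below about a fifth would be a warning.

The animals should make the final choice. She can compare candidate buffers at one aluminum dose and three antigen doses, such as 0.1, 1 and 10 µg, with antigen alone as a control, and keep whichever gives the best antibody response across doses. Evidence for the salt effect is narrow, so including her original buffer would show whether it holds for this protein. If she can afford only one alum formulation, it should contain the salt.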